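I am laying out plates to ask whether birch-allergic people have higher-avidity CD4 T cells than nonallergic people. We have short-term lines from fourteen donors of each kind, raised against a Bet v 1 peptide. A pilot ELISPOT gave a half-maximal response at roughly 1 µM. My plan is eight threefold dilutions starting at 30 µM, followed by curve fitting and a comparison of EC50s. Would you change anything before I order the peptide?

I would change both the range and the readout. Your series ends near 14 nM, and allergic donors might differ only in a handful of clones that respond far below that. In a mixed line, such clones add a low tail to the curve but scarcely shift its midpoint.

Use 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM, extending downward if necessary. Take lines at their first doubling, with comparable frequencies of peptide-specific cells. Begin at 30,000 cells per well, in duplicate, and include several negative wells.

Write down your main measure now: the smallest concentration that still yields twice background in raw counts. Also ask for roughly five spots over background and no negative dose above it. Run Mann–Whitney on these values, giving equal rank to lines positive throughout, and keep EC50 as a secondary result.

Allergic donors may simply make more spots, which would lower this measure too. Trust a difference only if backgrounds agree and the tail is still there with every maximum set to 100%. Experience with this readout is limited, so confirm it on fresh plates.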